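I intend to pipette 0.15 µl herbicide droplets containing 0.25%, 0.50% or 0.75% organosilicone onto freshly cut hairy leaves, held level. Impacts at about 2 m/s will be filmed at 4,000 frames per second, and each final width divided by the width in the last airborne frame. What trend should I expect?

Both of those widths can depend on the mixture, and whenever the bottom of a fraction grows proportionally faster than the top, a gain reads as a decline. The reverse occurs in urine testing, where drinking lowers the solute concentration used for correction and makes unchanged signals seem elevated.

Your airborne width can grow because pipetting surfactant solutions can trap bubbles, particularly at higher concentrations. One-quarter air takes 9% off the score for a given footprint. You may therefore see the factor drop towards 0.75% while wetted area increases, and mistake that for an overdose. The bubble evidence is qualitative, so look at your own frames.

Plot airborne width, bubble frequency, area and spreading factor against concentration. Base the ranking on settled area at your fixed liquid volume, and report the gain at each step. For any normalisation, use the diameter calculated from 0.15 µl, which is 0.660 mm.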